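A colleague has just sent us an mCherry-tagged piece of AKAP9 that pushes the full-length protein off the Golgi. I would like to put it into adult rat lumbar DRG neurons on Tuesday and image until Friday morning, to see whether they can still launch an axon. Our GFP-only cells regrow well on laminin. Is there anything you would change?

Yes, use CRISPR knockout for that recording. The fragment suits measurements at 24–36 hours, but by Friday poor viability would masquerade as failure to grow.

On Tuesday, nucleofect membrane GFP with BFP-tagged Cas9 and an AKAP9 guide before plating, and include a non-targeting control. This works fast enough to suppress initiation through 64 hours. Depletion data are sparse, so confirm reduced AKAP9 staining on Thursday, at 48 hours. Film hours 24–64, then calculate what proportion of healthy, initially axonless blue cells grew axons. Count deaths separately and check them against controls.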